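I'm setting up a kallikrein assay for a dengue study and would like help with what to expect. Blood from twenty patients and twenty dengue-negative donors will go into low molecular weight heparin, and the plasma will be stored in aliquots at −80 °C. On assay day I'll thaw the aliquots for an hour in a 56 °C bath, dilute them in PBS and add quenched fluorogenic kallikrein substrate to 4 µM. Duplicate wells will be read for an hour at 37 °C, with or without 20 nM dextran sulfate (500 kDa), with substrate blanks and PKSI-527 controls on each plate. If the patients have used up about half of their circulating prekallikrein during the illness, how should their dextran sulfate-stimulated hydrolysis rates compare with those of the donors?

Let's start with what has to work in the well. Dextran sulfate provides a surface on which factor XII activates, factor XIIa converts prekallikrein to kallikrein with help from high molecular weight kininogen, and kallikrein feeds back on factor XII while cleaving our substrate. With that system intact, we would expect half the prekallikrein to give a clearly lower rate, very roughly half, although feedback and inhibitors prevent strict proportionality.

Could freezing and thawing disturb it? Lingering in the cold can activate the contact system, but one freeze at −80 °C followed by a quick thaw generally preserves these proteins well. We would need large or unequal losses to obscure a twofold difference, and that is unlikely with identically handled, single-use aliquots.

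Now we look at this particular thaw. Small aliquots will melt within minutes and then spend most of the hour at 56 °C, which is longer than a standard complement heat inactivation. Prekallikrein is heat-labile under those conditions, and other contact components may be damaged too. We would expect to lose most or essentially all activatable prekallikrein in both groups, and returning to 37 °C will not restore it. Dextran sulfate would have almost nothing to activate, while PKSI-527 would show little inhibitable activity without telling us why.

So, as written, we should expect both patients and donors to give rates near their unstimulated background, with little or no dextran sulfate response and no interpretable twofold difference. We should instead thaw at 37 °C just until melted, about five minutes, mix gently and assay promptly without holding on ice. We can confirm this first by splitting a donor plasma between the two treatments. If the heating was intended to inactivate dengue virus, we need to handle unheated plasma under appropriate containment instead. With that change, patients should show lower stimulated rates, roughly half those of donors.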